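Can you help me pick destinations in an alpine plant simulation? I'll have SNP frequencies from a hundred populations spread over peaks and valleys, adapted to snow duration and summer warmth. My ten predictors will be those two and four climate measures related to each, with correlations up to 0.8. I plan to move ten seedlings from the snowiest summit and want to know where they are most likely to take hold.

Most people would fit all ten predictors together and calculate geometric genomic offset. In simulated mountains, however, fitting drivers alongside correlated proxies weakens establishment predictions.

Instead, run ten latent factor mixed models, each with one scaled predictor. Collect their coefficients as the columns of B. Score destinations by dᵀBᵀBd/L, where L is the SNP count and d contains the similarly scaled differences from your summit. The improvement remains unconfirmed in nature or with drivers omitted, but your simulation includes both drivers. Fit separately and send the seedlings where scores are lowest.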